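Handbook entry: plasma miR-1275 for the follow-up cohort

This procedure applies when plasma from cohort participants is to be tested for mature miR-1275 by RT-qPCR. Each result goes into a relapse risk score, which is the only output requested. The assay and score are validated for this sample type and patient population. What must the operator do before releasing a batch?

1. Confirm that the request is for prediction alone. Genomic origin matters when someone deletes a gene or assigns reads to it, because miR-1275 and miR-4466 match transcribed ribosomal repeats as well as chromosome 6. The repeats are unproven sources, and findings vary by lab; in MCF-7 cells, miR-1275 becomes undetectable by RT-qPCR when its annotated gene is deleted. Such projects need a complete assembly search and a mature RNA measurement in their own edited cells. A validated score predicts equally well whichever locus made the RNA, so skip source mapping.

2. Extract plasma by the validated protocol, adding the specified spike-in. This reveals poor recovery or inhibition.

3. Run the established assay with its positive control and target-free blank. These expose failed reactions and contamination.

4. Apply the established normalisation and cut-offs unchanged, because the validation holds for that calculation.

5. Repeat any samples that fail the acceptance criteria, since their values are unreliable, and release the scores for the rest.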